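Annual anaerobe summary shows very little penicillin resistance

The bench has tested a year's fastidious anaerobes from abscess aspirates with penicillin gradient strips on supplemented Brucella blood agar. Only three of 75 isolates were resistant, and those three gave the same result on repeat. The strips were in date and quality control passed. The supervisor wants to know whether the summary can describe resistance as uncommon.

Possible cause: Strips tend to give lower penicillin minimum inhibitory concentrations than agar dilution in these organisms, even on the right medium. Something like half the resistance can go unseen, although that amount is poorly established. Repeating resistant results cannot find it.

Remedy: Test the 72 susceptible isolates by agar dilution, alongside the other three and reference strains. Use a doubling series around the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Inoculate about 100,000 colony-forming units per spot and incubate anaerobically for 48 hours. Keep one breakpoint for both methods, and put the agar dilution rate in the summary.

Check: Divide the false-susceptible strip results by the number of isolates resistant on agar, aiming for at most 3%. Dividing by all 75 would disguise the error.

If agar dilution is unavailable: A nitrocefin test may reveal beta-lactamase producers, but a negative result does not exclude resistance. State that susceptible results were unconfirmed and that the true frequency may be substantially higher.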